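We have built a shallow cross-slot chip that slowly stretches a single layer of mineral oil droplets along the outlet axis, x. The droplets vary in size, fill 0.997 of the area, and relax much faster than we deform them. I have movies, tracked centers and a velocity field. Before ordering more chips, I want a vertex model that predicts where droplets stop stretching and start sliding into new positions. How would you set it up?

The standard setup swaps neighbors when adjacent water junctions touch, which can make the model yield too late. Real contacts may collapse with about a junction width of flat interface remaining, even in slow flow without adhesion. This is known from just one emulsion system, so calibrate on your chip.

Begin by measuring junction center separation at the onset of fast collapse, using several flow and frame rates.

Next, triangulate the droplet centers. Assign each triangle an elongation Q of magnitude ln(aspect ratio)/2 along its long axis, and average by area. Following the flow, compute f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate, time-averaging top and bottom separately. Fit f = 1 − 0.5 exp[(q−Q*)/λ], with q = sign(Vxx)Qxx, for yield elongation Q* and width λ.

Finally, simulate quasistatically with your size spread and strain, using cutoffs ℓ = α√((1−φ)/ρ), where φ is equatorial packing and ρ is number density. Adjust α until Q* matches, then compare ℓ with the images. Expect roughly double the classical 2.0, and keep ℓ√ρ below about 0.3.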